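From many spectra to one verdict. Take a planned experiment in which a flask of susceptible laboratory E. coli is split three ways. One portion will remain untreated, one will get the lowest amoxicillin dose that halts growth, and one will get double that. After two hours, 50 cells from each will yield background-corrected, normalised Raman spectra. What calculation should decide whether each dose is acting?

The natural first calculation is the treated mean minus the control mean. To see what it loses, let a fraction p of cells move by +a along a spectral direction, a fraction q move by −b, and the rest stay put. Then

mean shift = pa − qb.

With amoxicillin in this strain, both movements occur, so the terms offset each other. Near the lowest inhibitory dose, p + q is only about one half, which shrinks the result further.

Therefore, subtract the same-day control mean from each cell and plot the first two principal components, dose by dose. If both tails appear, you want either tail to count as a response. A support vector machine with a radial kernel permits such a curved boundary. Train it on full spectra, labelling untreated cells "no effect" and cells at inhibitory doses "effect". Classify eleven new treated cells, referenced to eleven controls, and take the majority.

This algebra does not prove that votes give better calls. Compare both approaches on unseen days, including resistant strains, and choose the more accurate.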